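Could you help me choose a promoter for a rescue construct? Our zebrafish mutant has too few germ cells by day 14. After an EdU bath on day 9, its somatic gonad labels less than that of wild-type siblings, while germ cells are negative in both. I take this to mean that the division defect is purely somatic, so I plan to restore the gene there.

Hold off on the promoter. EdU baths can miss dividing larval germ cells despite labeled soma, so a germline defect remains possible. Stain stage-matched day 10 siblings for Vasa and tyramide-amplified phospho-histone H3, counting nucleus-wide signal as positive. Compare 100 × positive germ cells / all germ cells per gonad, expecting roughly half in wild types. A lower mutant index would justify testing both germline and somatic rescue. Experience differs among labs, so count your wild-type germ cells across days 8–14. Growth without labeling means the EdU assay failed.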